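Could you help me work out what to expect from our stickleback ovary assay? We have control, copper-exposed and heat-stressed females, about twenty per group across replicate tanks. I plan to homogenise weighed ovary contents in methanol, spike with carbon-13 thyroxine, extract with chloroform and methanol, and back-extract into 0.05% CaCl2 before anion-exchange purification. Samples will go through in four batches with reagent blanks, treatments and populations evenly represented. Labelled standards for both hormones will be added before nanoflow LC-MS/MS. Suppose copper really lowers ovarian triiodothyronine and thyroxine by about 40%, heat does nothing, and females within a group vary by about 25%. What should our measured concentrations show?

Let's imagine we got the wrong answer despite clean blanks. One culprit could be recovery varying between batches, which blanks cannot reveal. But the early thyroxine spike tracks those losses, and every batch contains every treatment. A poor batch therefore lowers all groups together. Even an uncorrected 20% batch variation would only raise our scatter from 25% to about 32%, and including batch in the model removes most of that.

What else could escape notice? T3 may be recovered differently from labelled T4, and its late standard only corrects the measurement step. That could bias absolute T3, but erasing the copper effect would require about 1.7 times better recovery specifically from copper-exposed ovaries. That is implausible with the same tissue and solvents. We do need the early and late T4 standards to be distinguishable by mass to calculate recovery separately.

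So we should see both hormones at about 60% of control in copper-exposed females, with heat-stressed females near control. Twenty per group gives a standard error on the difference of roughly 7–8% of the control mean, making the copper effect about five standard errors, somewhat fewer if tanks differ. Individuals will overlap, but the decrease should be clear.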